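Gene signature scoring is supposed to tell researchers what state a single cell is in. It subtracts control genes from marker genes, and the highest result supplies the label. When controls fit poorly, one signature gets a head start and can win across different cell states. A subtraction can look like a correction while leaving a bias in place.

We ask scanner users to keep that in mind with proposals like this.

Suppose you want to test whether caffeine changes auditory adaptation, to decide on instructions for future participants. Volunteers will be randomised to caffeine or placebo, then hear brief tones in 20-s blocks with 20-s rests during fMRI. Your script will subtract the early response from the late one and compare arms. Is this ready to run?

Subtraction removes only what its two terms share. Anything that builds up between them stays in the result, favouring whichever group has more.

Your arms are like the competing signatures, and the head start comes from the undershoot after each tone. Little is present at the first peak, but by the plateau many have accumulated. Should caffeine weaken them, that arm will appear to adapt less even if adaptation is untouched. Gene scoring can be repaired with better controls, whereas no choice of early reference fixes this.

Before booking, add a post-block measurement to the script. Using −4 to 0 s as baseline, extract the transient at 4–6 s, sustained response at 12–20 s and offset at 26–30 s. Keep scanning through the final rest. Compare all three between arms, repeat the sustained comparison in offset-matched subgroups, and supplement it with sustained ~ group + transient + offset. Report adjusted and unadjusted results, since caffeine could affect both processes, and withhold any adaptation claim that rests only on the early-to-late drop.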